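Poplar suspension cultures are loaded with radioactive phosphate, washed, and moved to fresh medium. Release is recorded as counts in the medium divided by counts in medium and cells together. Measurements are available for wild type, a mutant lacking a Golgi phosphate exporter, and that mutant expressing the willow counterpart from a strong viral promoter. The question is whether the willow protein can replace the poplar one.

Write release as E = B + S + P, where B is baseline, S is extra secretion of phosphate stranded in the Golgi, and P is export by transporter at the surface. Deletion gives B + S. Abundant active protein removes S but can add P, even when nearly all of it remains in the Golgi. Since P can rival S, E cannot establish activity. Therefore minimize P: use two native-promoter lines with verified normal expression, and test whether E = B. Because P is inferred and protein-dependent, probe it separately by overexpression in wild type against empty vector.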